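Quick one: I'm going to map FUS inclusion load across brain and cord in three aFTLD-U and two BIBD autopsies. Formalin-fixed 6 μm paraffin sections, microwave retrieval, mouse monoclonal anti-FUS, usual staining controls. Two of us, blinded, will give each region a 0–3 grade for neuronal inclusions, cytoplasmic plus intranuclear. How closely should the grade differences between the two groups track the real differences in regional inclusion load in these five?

They should track well, at the resolution a four-point scale allows. Regions where one group has a clearly heavier load should get higher grades, while small differences, or differences between two heavily affected regions, may end up as ties.

FUS staining after microwave retrieval shows the inclusions of both diseases well in paraffin sections, and compact inclusions are distinguishable from normal diffuse nuclear staining. Both groups get the same section thickness, antibody and blinded raters.

Pooling the two inclusion types gave me a moment's pause, since intranuclear inclusions are typical of aFTLD-U and rare in BIBD. But that would only distort the comparison if one type counted for much more in the grade than its numbers warranted. Both are real parts of the load you want to measure, and cytoplasmic inclusions generally dominate in both diseases, so the intranuclear ones will seldom move a grade. When they do, it is because there really are more inclusions. Go ahead with the combined score, and read clear grade differences as real regional differences among these five cases.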